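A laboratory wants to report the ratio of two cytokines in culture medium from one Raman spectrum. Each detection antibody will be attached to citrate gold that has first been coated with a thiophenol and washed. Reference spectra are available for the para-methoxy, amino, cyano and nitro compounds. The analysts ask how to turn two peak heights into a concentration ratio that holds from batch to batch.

Use the nitro and cyano reporters, which have strongly positive Hammett constants, and calibrate each cytokine separately. The reason follows from how a peak arises.

In the linear range, blank-subtracted intensity is I = kc, where c is concentration. Hence c₁/c₂ = (I₁/k₁)/(I₂/k₂), with each slope k obtained from standards.

Each slope depends on the supply of dispersed tags and their brightness. Aggregation changes both unpredictably, however well the peaks separate.

Dispersion, in turn, requires negative surface charge, some of which is lost when thiol replaces citrate. The charge remaining tends to rise with the substituent's σp, possibly because more acidic thiols bind more as thiolate, though that is unproven.

Reproducible slopes therefore call for high σp. Nitro (0.78) and cyano (0.66) qualify, and can be read at 1336 and 2225 cm⁻¹. Despite their polarity, expect methoxy (−0.27) to cost most of the batch during washing and amino (−0.66) to precipitate it outright.

Because σp is only a guide, compare each washed batch's absorbance with identically washed uncoated gold before calibrating.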